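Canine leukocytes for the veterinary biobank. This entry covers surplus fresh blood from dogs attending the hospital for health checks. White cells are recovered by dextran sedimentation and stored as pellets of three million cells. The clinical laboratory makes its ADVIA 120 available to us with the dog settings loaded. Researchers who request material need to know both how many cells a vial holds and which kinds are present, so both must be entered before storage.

Most people would first print an automated differential of the finished suspension. Avoid this, because isolation can release neutrophil myeloperoxidase, and the analyser then mistakes weakly staining neutrophils for monocytes.

1. Analyse the untouched blood for the dog's own values, since unprocessed cells do not have this problem.
2. Sediment gently, on a fixed schedule and with few spins, to limit enzyme release.
3. Read the suspension's total from the baso channel, which uses nuclear features. Three million divided by cells per mL gives the mL per vial.
4. Classify the cells on a stained cytospin, or by flow with canine lineage markers, because neither depends on peroxidase. Choose flow when monocytes need precision.
5. Multiply each fraction by three million and name the method, so that users can trace the figures.
6. Compare blood and suspension plots for your first dogs, because the evidence is from one laboratory and should not be assumed to transfer exactly between species. A leftward neutrophil shift in peroxidase with an unchanged baso pattern indicates degranulation.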